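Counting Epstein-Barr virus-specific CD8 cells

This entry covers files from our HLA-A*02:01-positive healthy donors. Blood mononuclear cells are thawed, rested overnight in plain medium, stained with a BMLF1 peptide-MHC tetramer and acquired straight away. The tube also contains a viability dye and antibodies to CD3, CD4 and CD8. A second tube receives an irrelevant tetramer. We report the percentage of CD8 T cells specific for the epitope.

IFN-γ from antigen-specific T cells can activate MAIT, γδ and NK cells during long peptide stimulation, so that cytokine or activation readouts count bystanders. Such assays need those lineages excluded. Here the overnight rest contains no peptide, and cells are identified directly by receptor binding. There is no peptide-driven cascade to correct, so use the standard gates.

1. Select lymphocytes by scatter and keep singlets, because doublets combine the markers of two cells.
2. Remove dead cells, because they bind tetramers nonspecifically.
3. Gate CD3+ and then CD8+CD4− cells, since these form the reported denominator. No further lineage antibodies are needed.
4. Place the tetramer gate using the irrelevant-tetramer tube, which shows the level of background binding.
5. Divide tetramer-positive events by CD8 events and multiply by 100. Record the raw count too, because percentages based on a handful of events are imprecise.
6. Inspect the plot before signing off, because reagent aggregates can produce scattered bright events that resemble rare cells.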